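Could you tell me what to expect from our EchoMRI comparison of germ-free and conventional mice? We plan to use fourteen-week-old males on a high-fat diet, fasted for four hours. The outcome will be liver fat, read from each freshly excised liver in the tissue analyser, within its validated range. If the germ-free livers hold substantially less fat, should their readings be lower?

The instrument pools the signal from everything in its holder, so I first ask what else will be in there. Any material that it confuses with the target adds to the reported amount, and can fill in a real deficit.

With whole germ-free mice, that happens. Their caeca weigh about 3 g, and a changeable fraction of the contents is classed as fat. Lean animals can then read the same as controls, and adiposity has to be judged from depots dissected blind.

But gut contents must be inside the instrument to contribute, and your holder will contain only liver. So yes, expect substantially less fat to give lower readings. Follow your normal tissue protocol, and compare the groups on fat per gram of liver.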